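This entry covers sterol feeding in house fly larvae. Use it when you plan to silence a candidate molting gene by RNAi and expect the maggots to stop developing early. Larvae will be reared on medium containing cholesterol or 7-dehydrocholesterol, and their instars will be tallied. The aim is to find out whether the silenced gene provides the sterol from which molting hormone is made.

In Drosophila, these sterols take most larvae with broadly RNAi-weakened ecdysone synthesis to a small second instar, so that stage cannot locate a defect. Check for the same behavior in house flies.

1. Include vehicle controls, because some larvae may molt unaided.
2. Establish a working ecdysone treatment, to show how much rescue is attainable.
3. Compare each sterol with ecdysone at the third instar, because one molt may reflect only partial compensation.
4. Follow the cholesterol groups onward, since real recovery should continue. Suspect supply when they develop normally.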